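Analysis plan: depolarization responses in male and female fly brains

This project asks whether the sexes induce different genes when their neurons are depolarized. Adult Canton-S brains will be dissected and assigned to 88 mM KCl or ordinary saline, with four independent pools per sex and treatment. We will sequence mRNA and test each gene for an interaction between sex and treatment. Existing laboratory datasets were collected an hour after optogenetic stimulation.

Read counts reflect the mRNA accumulated before lysis, and activity transcripts accumulate later under KCl than after light-driven firing. Reusing our one-hour endpoint would largely compare the sexes' stress responses. We will therefore harvest treated and saline pools after 90 minutes of continuous incubation. Before testing interactions, we will confirm clear induction of hr38 and sr. Weak markers in a short list led by heat-shock genes will prompt a check of timing. Because the peak is not established, that check will cover 60, 90 and 120 minutes.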